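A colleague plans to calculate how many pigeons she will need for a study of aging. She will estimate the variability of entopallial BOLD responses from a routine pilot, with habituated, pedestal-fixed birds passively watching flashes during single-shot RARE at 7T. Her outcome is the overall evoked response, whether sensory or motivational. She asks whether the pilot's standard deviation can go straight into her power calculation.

She should film the eyes first, because habituated pigeons can seem to doze, and her estimate could mix watching with not watching. If they do, she should withhold water overnight, with approval, and offer 0.2 ml during each flash. In this setup, drinking scarcely changes head motion or image quality. Improved wakefulness isn't assured, so she should confirm that the eyes stay open. Her outcome then becomes the response to light plus water and must be named accordingly. She should calculate the sample size from a pilot using whichever protocol the main study will follow.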